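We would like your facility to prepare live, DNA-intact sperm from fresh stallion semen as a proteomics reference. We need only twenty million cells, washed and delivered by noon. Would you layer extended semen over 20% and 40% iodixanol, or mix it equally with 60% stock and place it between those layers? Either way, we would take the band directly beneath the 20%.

Both options identify your cells by where they stop, which also admits anything else that stops there. Selections for self-cleaving DNA suffer similarly when folded, uncut strands run with the cut product and get excised with it.

In your first option, the fellow travellers are dead and DNA-fragmented sperm. They too float on 40%, which is only a cushion, so their proteins would enter your healthy reference.

We recommend the second, because it puts the semen at 30% iodixanol (1.163 g/ml), where intact sperm rise and damaged ones sink. We'll use 2 ml per layer, spin at 1,000 × g for 20 minutes, remove the surface band, and collect the 20%/30% interface without disturbing the band below.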